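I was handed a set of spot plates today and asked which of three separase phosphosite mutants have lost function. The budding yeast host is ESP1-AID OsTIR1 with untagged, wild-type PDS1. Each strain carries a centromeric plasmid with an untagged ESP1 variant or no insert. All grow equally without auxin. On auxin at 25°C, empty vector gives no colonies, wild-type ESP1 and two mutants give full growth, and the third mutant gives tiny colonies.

Poor growth on auxin can signal excess separase activity when securin is the protein being partly depleted. In that setting weak alleles can grow best, and I would need to establish the direction with extra wild-type ESP1.

Here, though, the degron is on separase itself, and securin is intact. Empty vector fails and wild type rescues, so this is ordinary complementation. I will score it the usual way, recording the third mutant as a partial loss of function and the other two as functional enough to support normal growth at 25°C.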